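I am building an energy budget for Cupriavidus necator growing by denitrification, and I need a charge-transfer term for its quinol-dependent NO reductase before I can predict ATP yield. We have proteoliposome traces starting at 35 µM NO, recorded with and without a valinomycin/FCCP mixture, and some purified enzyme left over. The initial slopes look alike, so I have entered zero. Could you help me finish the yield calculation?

Leave that term open, because your assay could hide charge transfer twice over. Valinomycin may slow the reductase itself, and 35 µM NO may preferentially suppress uncoupled turnover.

First, compare each ionophore and the mixture against solvent using your leftover enzyme in detergent. Choose a protonophore that preserves activity, then run fresh vesicles with and without it, omitting valinomycin. Calculate uncoupled rate / coupled rate at one low NO level, such as 7 µM. A reproducible value near 2 argues against zero, provided the donor system creates no gradient, but supplies no charge stoichiometry.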